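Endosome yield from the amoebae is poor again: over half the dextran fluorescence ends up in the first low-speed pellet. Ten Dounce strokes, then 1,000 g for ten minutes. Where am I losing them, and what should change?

You are most likely losing them inside unbroken cells. Dictyostelium amoebae are small and resist Dounce homogenisation, so ten strokes in isotonic buffer often leave many intact. Look at the homogenate and the resuspended pellet under phase and fluorescence before changing anything else.

- If you see whole cells full of bright vesicles, change the lysis. Suspend washed cells at about 5 × 10^7 to 1 × 10^8 per ml in cold 10 mM HEPES at pH 7.2 with 250 mM sucrose and protease inhibitors. Push them through two stacked 5 µm polycarbonate track-etched filters, repeating once if needed. A ball-bearing homogeniser with about 10 µm clearance also works well. With only a Dounce, use the tight pestle and check every ten strokes, expecting to need 30 or more. Stop at about 80 to 90 percent breakage, with nuclei still intact.
- If the cells are broken but vesicles are caught in clumps, they are probably being dragged down with debris or DNA from ruptured nuclei. Lyse more gently at a lower cell density, and spin straight away. Monovalent salt above roughly 25 mM may also clump Dictyostelium vesicles, though this varies between labs, so if your buffer has more, compare it with the sucrose buffer above.
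- If the pellet contains free, bright vesicles, the spin is too hard for the larger endosomes. Drop to 500 g for five minutes.

On the next run I would use filter lysis and the gentler spin together, then resuspend the pellet gently in a little buffer, spin again and pool the supernatants. If many whole cells remain, re-lyse only that pellet, which spares the endosomes already released. Collect the vesicles at about 15,000 to 20,000 g for 20 minutes.

Keep a sample of every fraction, including the final supernatant. Dextran appearing there means you are now rupturing endosomes and should ease off, provided the cells were well washed. If your label is FITC, read all fractions in 0.2 percent Triton X-100 at about pH 8, because acidic compartments quench it and distort the apparent recovery.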